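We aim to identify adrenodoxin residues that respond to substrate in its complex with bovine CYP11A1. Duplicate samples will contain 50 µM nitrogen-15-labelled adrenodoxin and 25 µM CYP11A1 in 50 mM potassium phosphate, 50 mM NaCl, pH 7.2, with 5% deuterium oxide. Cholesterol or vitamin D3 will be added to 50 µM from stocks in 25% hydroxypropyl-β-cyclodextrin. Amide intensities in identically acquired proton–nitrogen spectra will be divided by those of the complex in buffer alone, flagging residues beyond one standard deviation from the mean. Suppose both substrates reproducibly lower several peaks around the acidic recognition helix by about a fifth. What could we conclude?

Both substrate samples contain cyclodextrin, which the reference lacks. Assuming stocks of a few millimolar, the carrier will reach roughly 1–4 mM, far exceeding either protein. Viscosity would dim peaks fairly uniformly, but weak contacts with adrenodoxin, or altered binding to CYP11A1, could selectively affect the recognition helix. Agreement between the substrates cannot exclude this, because they share the carrier. We will therefore record the complex with matched cyclodextrin alone and recalculate the ratios against it. Losses that persist would support a substrate-dependent change in the interaction. Until then, we can conclude only that these residues respond to substrate, carrier or both.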